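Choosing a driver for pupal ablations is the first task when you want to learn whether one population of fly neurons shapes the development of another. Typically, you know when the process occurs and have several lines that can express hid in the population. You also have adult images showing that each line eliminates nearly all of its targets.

1. Include a driver starting at least 36 hours before the process. Removal can take days, and half the membrane may remain after two, although evidence for that figure is limited.

2. Image coexpressed membrane GFP at the process's start, middle and end, because drivers that match in adults can differ greatly earlier.

3. Calculate R = mean GFP / mean neuropil counterstain in matched regions, then loss = 1 − mean R(ablated) / mean R(control). Match stages, since expression changes.

4. Pick the greatest loss within that window that preserves the tissue, because remnants may still supply contact cues.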